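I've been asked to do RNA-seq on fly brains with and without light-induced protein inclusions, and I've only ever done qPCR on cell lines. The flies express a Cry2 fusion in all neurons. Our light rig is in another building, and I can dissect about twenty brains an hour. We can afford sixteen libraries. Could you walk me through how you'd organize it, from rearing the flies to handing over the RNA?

I'd run four replicates of four groups: Cry2 fusion and a tag-only control, each lit and dark. The genotype by light interaction then accounts for light's own effects.

- Rear everything in darkness at 25°C, matching age and sex, and handle under dim red light.
- Pilot induction and extraction, confirming inclusions by imaging.
- Put foil-wrapped dark vials in the rig too.
- Snap-freeze at the rig and use heads if acceptable. For brains, stagger vials, transport them dark, and dissect ten per sample into cold TRIzol within 30 minutes.
- Collect one replicate of every group daily, at the same hours, rotating the order. Store at −80°C.
- Extract in balanced batches with column cleanup and DNase.
- Submit on dry ice, requesting low-input poly(A) libraries. Mention that fly 28S rRNA splits naturally, making RIN misleading.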